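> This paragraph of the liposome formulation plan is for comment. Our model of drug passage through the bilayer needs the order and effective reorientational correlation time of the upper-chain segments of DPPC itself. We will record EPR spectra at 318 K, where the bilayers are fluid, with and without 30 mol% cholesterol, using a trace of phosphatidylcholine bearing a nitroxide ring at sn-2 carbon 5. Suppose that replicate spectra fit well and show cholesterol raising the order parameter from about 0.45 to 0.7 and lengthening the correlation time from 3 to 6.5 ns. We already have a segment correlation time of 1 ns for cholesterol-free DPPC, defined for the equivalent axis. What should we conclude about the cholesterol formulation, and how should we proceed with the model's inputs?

The EPR comparison is between labelled lipids in two membranes, whereas the model requires the behaviour of unlabelled DPPC. Temperature is matched and both bilayers are fluid, so a gel transition is an unlikely explanation for the change. Trace labelling should not disturb the bulk membrane, and good replicate fits argue against noise. None of this establishes that the labelled segment moves like a native one.

The supplied numbers already show that it does not, since the probe takes 3 ns where DPPC takes 1 ns about the equivalent axis. It is tempting to treat that threefold difference as a calibration factor and assign about 2.2 ns to DPPC with cholesterol. This works only if the ring slows motion by the same factor in both membranes.

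Cholesterol brings a specific reason to doubt that. Its rigid rings are known to lie alongside the upper chain, at about the depth of carbon 5. A bulky nitroxide needs neighbours to move aside before it can turn, and tighter packing could hinder it much more than a methylene group. Its polarity could also change its preferred position as the membrane condenses. The probe's error would then vary with the very ingredient being tested and would not cancel in a ratio. Native segments could become more ordered while still reorienting rapidly within a narrower range of angles, so increased order does not independently confirm slowing.

The ordering is more secure, because cholesterol is well known to order fluid DPPC chains. Even so, 0.7 describes the probe and may not be the native value.

It can be concluded with high confidence that cholesterol orders this region and slows the probe, while the size of any slowing of DPPC remains undetermined. Neither 6.5 ns nor the scaled 2.2 ns should enter the model as a measured input. Both parameters should instead come from deuterium NMR splittings and relaxation of DPPC deuterated at carbon 5, with and without cholesterol at 318 K, analysed using the model's definitions of axis and correlation time.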